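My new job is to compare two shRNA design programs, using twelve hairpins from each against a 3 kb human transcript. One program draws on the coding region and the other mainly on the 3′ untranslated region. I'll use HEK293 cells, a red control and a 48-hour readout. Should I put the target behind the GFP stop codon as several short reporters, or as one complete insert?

The two groups differ in where they aim, quite apart from how well they were designed. If an assay is sensitive to a side difference like that, it hands one group an advantage that averaging won't remove.

Lysate binding assays have a comparable trap. A probe's slow tumbling is read as bound protein, but leftover DNA and RNA raise the signal too, probably through viscosity, so a sample can seem to hold target that isn't there.

For me, the signal is surviving GFP and the side difference is distance from the junction. Inserts of 1.5–3 kb can understate knockdown, with farther sites tending to look weaker, though the reason isn't established. The second program's sites would mostly lie at the far end. I could end up blaming its algorithm for my construct.

I'll take the short reporters, since a common full-length insert doesn't make this comparison fair. I'll clone fragments of about 400–650 bp separately, choosing boundaries that keep both programs' sites similarly close to GFP. Each hairpin gets scored on its own fragment against that fragment's empty-vector control. Before declaring a winner, I'll plot knockdown against the remaining distance and retest any weak, distant sites closer in.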